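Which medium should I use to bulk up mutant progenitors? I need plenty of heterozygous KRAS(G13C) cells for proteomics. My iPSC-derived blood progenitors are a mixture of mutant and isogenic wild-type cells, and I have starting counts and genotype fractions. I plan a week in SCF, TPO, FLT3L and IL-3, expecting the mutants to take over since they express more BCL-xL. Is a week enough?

Best answer: That medium could enrich your wild-type cells instead. G13C progenitors have the survival and cycling edge in SCF plus FLT3L, but produce fewer cells than wild type once IL-3 is included. Their survivors can still be rich in BCL-xL, so it won't predict a takeover.

Split a pilot among SCF plus FLT3L, that pair plus IL-3, and your cocktail. After seven days, multiply viable count by mutant cell fraction. Weigh purity against yield, since lean cultures can survive poorly. Reports are mixed, and mixtures may behave differently, so trust your pilot.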